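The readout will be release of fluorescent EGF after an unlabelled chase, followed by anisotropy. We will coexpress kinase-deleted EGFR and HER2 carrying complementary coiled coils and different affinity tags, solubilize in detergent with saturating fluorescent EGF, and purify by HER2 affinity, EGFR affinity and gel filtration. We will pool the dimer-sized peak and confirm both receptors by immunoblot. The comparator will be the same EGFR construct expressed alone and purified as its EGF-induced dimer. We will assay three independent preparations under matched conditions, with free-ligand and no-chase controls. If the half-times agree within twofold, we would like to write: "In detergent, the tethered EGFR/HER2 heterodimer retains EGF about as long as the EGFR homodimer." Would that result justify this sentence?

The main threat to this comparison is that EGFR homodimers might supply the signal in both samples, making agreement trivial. The claim thus depends on what fraction of the bound EGF actually sits on heterodimers, and no planned measurement supplies that number. Saturating EGF favours EGFR self-association, gel filtration scarcely distinguishes the two dimers, and an immunoblot establishes only that both receptors are present.

Sequential affinity steps ought in principle to exclude homodimers. That they can fail to do so is an empirical matter which the protocol would not predict. Tethered EGFR/HER2 purified this way can contain about as much homodimer as heterodimer, although the evidence is limited and the route of carryover is unknown. With two EGF sites against one, homodimers would then provide about two thirds of the signal. Even if the heterodimer released its ligand far faster, the total would halve when the homodimer signal had fallen by a quarter, at about 0.4 of its half-time. A severalfold real difference could therefore fit inside the twofold tolerance, and independent preparations would reproduce the bias.

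The result would not justify the sentence by itself. The subunit ratio of each pooled peak should first be determined against calibrated standards, with excess EGFR indicating homodimer. Only an approximately equimolar pool supports assigning the decay to the heterodimer. Otherwise, the half-time must be reported as that of a mixture.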